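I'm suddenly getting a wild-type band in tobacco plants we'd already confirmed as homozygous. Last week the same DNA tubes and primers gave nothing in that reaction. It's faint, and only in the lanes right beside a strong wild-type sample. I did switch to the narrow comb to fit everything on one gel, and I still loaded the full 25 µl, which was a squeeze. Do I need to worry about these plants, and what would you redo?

Your plants are almost certainly still homozygous. A faint band only beside a strong wild-type lane, with overfilled wells, points to spillover during loading.

1. Rerun any leftover product, loading 5 to 10 µl and leaving an empty lane beside the wild type. If it all went on the gel, repeat the PCR for just the affected plants, with wild-type and water controls.
2. If the band disappears, keep your original calls and carry on.
3. If it persists, repeat with fresh reagents and newly extracted DNA, since a tube could have been contaminated since last week. A band in the water control points to reagents or setup.

The narrow comb is fine with smaller volumes. Load the wild-type control last, at the far end beyond the ladder.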